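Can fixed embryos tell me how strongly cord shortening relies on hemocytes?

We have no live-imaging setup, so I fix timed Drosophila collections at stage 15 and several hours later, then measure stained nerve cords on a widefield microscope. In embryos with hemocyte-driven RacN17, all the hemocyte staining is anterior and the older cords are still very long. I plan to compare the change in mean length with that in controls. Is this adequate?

Best answer: The anterior staining marks trapped cells that were depositing collagen IV until fixation. Trapping brings gut herniation, cord distortion and a stronger block than hemocyte absence, so it inflates dependence in fixed samples too.

Repeat the collections with a serpent allele that prevents hemocyte formation. Confirm that even the head lacks hemocytes at stages 13–14 and later, and score damaged embryos separately. From age-matched means, calculate S = (early length − late length)/early length, then 1 − S(mutant)/S(control). The bias is poorly quantified, so stain RacN17 embryos alongside to check it.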